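A ligand lying backwards in its pocket will usually get a receptor model discarded from a drug screen. Yet that model can be the best at recognising active compounds, possibly because its pocket suits other chemistry. Modellers find out only by testing the oddities. Selection by resemblance to the expected answer hides good candidates that look wrong.

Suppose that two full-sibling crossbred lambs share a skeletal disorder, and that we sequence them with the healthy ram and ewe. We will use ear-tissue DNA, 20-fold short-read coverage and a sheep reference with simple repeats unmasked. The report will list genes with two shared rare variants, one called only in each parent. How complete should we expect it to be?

This report also admits only candidates with the expected appearance, so its omissions will cluster among true cases that look odd. A variant seemingly inherited from nobody is our backwards ligand. Two independent new mutations are very unlikely, leaving a missed parental call, a shared artifact or mosaicism.

In human data, missed calls concentrate beside repeats. Suspect that the sheep report will also lack pairs there, possibly including the one needed to identify carriers in the flock. The rate is unknown, so proceed as follows.

1. List all genes in which the lambs share at least two rare heterozygous coding or splice-region variants, with no parental conditions.
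2. Rank and phase using the ram and ewe, retaining unassigned variants.
3. Count well-supported unassigned variants inside and outside repeats to gauge the problem.
4. View all four animals' reads before rejecting any such candidate. Thin parental coverage leaves its origin open.
5. Confirm the remaining pairs and their segregation by Sanger sequencing.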